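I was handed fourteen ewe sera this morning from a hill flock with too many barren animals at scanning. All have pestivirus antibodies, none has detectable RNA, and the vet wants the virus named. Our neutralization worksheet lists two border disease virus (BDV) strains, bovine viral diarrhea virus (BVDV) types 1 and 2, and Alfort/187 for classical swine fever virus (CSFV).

A quick run could label a CSFV-related ovine infection as BDV. Such sera can react weakly with genotype 1 CSFV, including Alfort/187, while strongly neutralizing genotype 2, so BDV would win because the better match was absent.

My first plates therefore need the genotype 2 strains Diepholz and Catalonia01, and ideally the ovine pestivirus itself. I will keep each species' highest endpoint, never averaging genotypes, and require a fourfold lead consistently across ewes. BDV must outrank genotype 2 too. If genotype 2 leads instead, I will refer the flock to the veterinary authority, since serology cannot exclude swine fever.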